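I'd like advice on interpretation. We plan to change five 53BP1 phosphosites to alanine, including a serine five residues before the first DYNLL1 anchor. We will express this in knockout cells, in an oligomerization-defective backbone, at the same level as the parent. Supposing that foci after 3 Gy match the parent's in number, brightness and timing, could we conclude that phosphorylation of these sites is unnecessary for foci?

One of your edits borders a binding motif, and such edits can disable more than was intended. Similarly, stripping all the aromatics from the disordered segments of TDP43 removes a separate splicing function along with its droplets, making droplets look essential. Your serine substitution does weaken DYNLL1 binding, probably by altering the bound strand, and combined with a second-motif mutation it can make phosphorylation seem necessary.

That mistake needs a defect to misattribute, though, and you are supposing there is none. Weaker binding would work against foci, so it cannot explain away their survival. Those five sites cannot carry phosphate, and foci still form. Use the mutant as planned, and on that result conclude that their phosphorylation is dispensable for foci under your conditions.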